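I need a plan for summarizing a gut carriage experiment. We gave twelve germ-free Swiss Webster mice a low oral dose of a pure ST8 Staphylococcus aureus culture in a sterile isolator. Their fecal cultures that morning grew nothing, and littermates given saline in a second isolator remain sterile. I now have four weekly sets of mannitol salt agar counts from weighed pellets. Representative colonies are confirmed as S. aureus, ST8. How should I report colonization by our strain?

Convert your counts directly to CFU per gram and attribute them to the strain you gave. For each countable plate, multiply the colony count by the dilution factor, divide by the volume plated, multiply by the total suspension volume, and divide by the pellet mass.

Attribution needs more work when mice might already carry S. aureus. Purchased animals with an intact microbiota can harbor ST8 residents, which may exclude the inoculum while giving the same species and sequence type results. Your mice were germ-free and culture-negative on the day of dosing, so there was no resident to mistake for your strain. The sterile controls agree with that reading. Finer typing of many colonies per mouse is unnecessary here.

For each week, report how many of the twelve were positive, together with the detection limit. Plot log10 CFU per gram for each animal, show the median and range, and mark samples below the limit. Indicate which mice shared cages, and state that the findings describe colonization without a competing microbiota.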